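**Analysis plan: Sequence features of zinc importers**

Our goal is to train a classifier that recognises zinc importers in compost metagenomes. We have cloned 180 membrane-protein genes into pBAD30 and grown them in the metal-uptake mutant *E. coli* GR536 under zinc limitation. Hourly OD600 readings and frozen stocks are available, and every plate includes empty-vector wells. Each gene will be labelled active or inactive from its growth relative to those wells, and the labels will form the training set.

Every label depends on GR536 carrying intact pBAD30, a combination prone to early lysis. The host harbours prophage ϕ80, and the empty vector promotes its lytic growth. Disrupting the cloning site reduces lysis, so irrelevant genes could be labelled active. Neither replication nor cross-validation would remove this shared bias. We will therefore settle the baseline before training.

**Reference cultures.** We will compare empty vector with plasmid-free host, an unrelated insert, a cloning-site deletion and an inactivated transporter. Poor growth confined to empty vector will disqualify it as the reference. Evidence for relief by unrelated inserts rests on a single gene, so we will verify each control separately.

**Early growth.** We will collect new readings every six minutes and inspect linear plots for stalls or dips below an OD600 of about 0.25. Our hourly data could miss lysis followed by regrowth. Parallel metal-replete cultures will show whether lysis persists without starvation.

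**Phage.** We will centrifuge samples from around the stall and spot tenfold supernatant dilutions onto soft-agar lawns of a sensitive strain and its Δ*fhuA* counterpart. Titre in PFU/mL will be plaques × fold dilution / mL spotted. Plaques on only the sensitive lawn will support ϕ80, with sequencing to confirm the prophage. Viable counts will accompany titres, since nearly normal cultures can release abundant phage. Titres cannot be converted into corrections for the existing densities.

**Repair.** If the reference fails, we will remove the host's FRT-flanked resistance cassettes with FLP recombinase, which also reduces lysis, and adopt the inactive-insert control. Because ϕ80 remains, that control must match plasmid-free growth without early collapse before we rescreen.

**Labels.** A gene will count as positive only if it outgrows validated controls specifically under zinc limitation. The classifier will be described as predicting complementation until uptake measurements establish transport.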